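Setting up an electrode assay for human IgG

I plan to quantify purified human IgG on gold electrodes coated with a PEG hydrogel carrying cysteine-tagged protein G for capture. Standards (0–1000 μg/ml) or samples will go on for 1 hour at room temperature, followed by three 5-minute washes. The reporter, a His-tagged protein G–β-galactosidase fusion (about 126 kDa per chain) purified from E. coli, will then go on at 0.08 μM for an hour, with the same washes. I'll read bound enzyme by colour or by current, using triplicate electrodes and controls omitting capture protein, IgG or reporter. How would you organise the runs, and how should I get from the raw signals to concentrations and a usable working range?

Your sandwich needs the reporter to reach captured IgG, so I first considered whether β-galactosidase could obstruct its protein G. Protein G domains are small, stable and fold independently, and the tetrameric enzyme carries four copies of the fusion. Binding would have to weaken severely to vanish at 80 nM, which is unlikely. A modest loss would affect standards and samples alike.

The two protein G reagents could also compete, but Fc has two binding sites, with weaker ones on Fab, so enough should remain exposed. Washing before adding reporter also prevents excess free IgG from mopping it up.

I would go ahead. Start with zero and roughly threefold dilutions from 1000 down to about 0.01 μg/ml, since the surface may saturate well below your top standard. Then concentrate standards around the responsive region. Include a full curve, your omission controls, independent check samples and two or three dilutions of each unknown in every run, using one electrode batch and matched buffer. Stagger additions to keep timing equal.

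For colour, use the initial ONPG rate at 420 nm. For current, use p-aminophenyl galactoside and measure aminophenol oxidation at a fixed potential and time. Fit each readout separately with a four-parameter logistic curve, interpolate, and multiply by dilution. Estimate detection from the zero-IgG mean plus three standard deviations. Your working range is where check samples recover at 80–120% with concentration CVs below about 20%. Dilute and rerun anything near the plateau.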